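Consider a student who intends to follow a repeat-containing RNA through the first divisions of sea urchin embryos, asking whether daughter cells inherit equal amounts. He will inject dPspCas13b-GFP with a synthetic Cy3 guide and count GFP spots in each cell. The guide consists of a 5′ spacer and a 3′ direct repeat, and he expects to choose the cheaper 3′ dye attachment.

What does his choice risk? He might see no RNA. In zebrafish embryos, Cy3 on this repeat abolishes labeling. My own suspicion is that the dye bends the guide out of recognizable shape.

What works better? In zebrafish, synthetic guides with Cy3, 2′-O-methyl 3′-phosphorothioate or both on the 5′ spacer end surpass unmodified transcribed guides.

How should he choose for urchins, which may respond differently? He should compare 5′-Cy3, 3′-Cy3 and unmodified guides, holding spacer and dose fixed, by GFP signal-to-noise and single-molecule FISH. The native-repeat, 5′-Cy3 guide should be his leading option.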